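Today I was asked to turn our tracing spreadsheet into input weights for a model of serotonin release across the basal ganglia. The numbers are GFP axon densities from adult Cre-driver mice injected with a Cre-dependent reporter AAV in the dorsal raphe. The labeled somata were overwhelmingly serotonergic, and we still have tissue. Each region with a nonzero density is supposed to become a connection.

That rule worries me. These viruses sometimes express without Cre, so a handful of non-serotonergic neurons could hand my model a fictitious connection, however good the somata look.

First I'll have each region triple-stained for GFP, serotonin transporter and serotonin. In confocal stacks, I'll keep GFP segments that carry either marker continuously through neighboring planes. Their length per sampled volume will set my weights, and their share of all GFP length will give specificity for each region and mouse. The remainder could include faintly stained serotonin axons, so I'll file it as unconfirmed and build no connections from it.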